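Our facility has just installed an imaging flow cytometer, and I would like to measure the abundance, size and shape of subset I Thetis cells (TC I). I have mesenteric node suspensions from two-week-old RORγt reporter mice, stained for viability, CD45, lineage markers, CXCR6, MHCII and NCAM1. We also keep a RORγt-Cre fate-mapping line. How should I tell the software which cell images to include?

TC I contain very little RORγt, so many look reporter-negative even when you photograph them. In nodes like yours, choosing fluorescent cells could omit nearly half, and your fate-mapping line would leave most of those unlit.

Have the software retain focused, live CD45+ singlets that lack lineage markers and CXCR6. Then include every MHCII-high, NCAM1+ image in both your count and your shape measurements, even if its reporter channel is blank. The exact dark fraction may differ with your optics and reporter, so measure it against a reporter-free animal.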